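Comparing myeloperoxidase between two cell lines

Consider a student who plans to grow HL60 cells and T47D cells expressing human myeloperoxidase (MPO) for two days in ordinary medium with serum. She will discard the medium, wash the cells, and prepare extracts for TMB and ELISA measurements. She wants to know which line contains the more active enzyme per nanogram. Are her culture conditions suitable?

Culture conditions distort this kind of comparison when the enzyme of interest has been secreted. Hydrogen peroxide in the medium irreversibly inactivates MPO without hiding it from an ELISA, so estimating its activity at secretion requires catalase throughout growth.

This student, however, discards the medium and measures the enzyme still inside the cells. For intracellular MPO in HL60 and T47D, adding catalase to the growth medium gives no significant gain. Her ordinary medium is suitable.

She should extract the washed cells in buffer containing 50 nM catalase. She then captures MPO on high-binding plates coated with 2 µg/mL polyclonal anti-MPO antibody and washes them, so that catalase from the buffer cannot consume the assay's peroxide. Development with TMB takes 30–45 minutes. Total MPO is measured in a separate set of wells, and purified MPO provides the calibration for both readings.

Dividing activity by antigen gives the intracellular specific activity she wants. She should grow both lines as planned and compare those values directly.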